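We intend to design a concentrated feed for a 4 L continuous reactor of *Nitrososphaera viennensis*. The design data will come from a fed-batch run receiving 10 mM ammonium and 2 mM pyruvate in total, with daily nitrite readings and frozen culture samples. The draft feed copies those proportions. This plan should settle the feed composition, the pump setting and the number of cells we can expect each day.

**Yield.** We will measure cells in the frozen samples from extracted DNA, calibrated against 16S qPCR, at about 3.4 fg per cell. Under this fed-batch recipe, density stops near 2 × 10⁸ cells/mL from about 6 mM nitrite although oxidation continues. Converting the final nitrite reading would therefore credit the feed with cells that were never made.

**Composition.** The feed will contain 10 mM ammonium and 5 mM pyruvate in complete medium, including iron and trace elements. This 1:2 ratio of pyruvate to ammonium is workable in continuous culture, though it is not a known minimum. We will gas with air containing 0.5% CO₂.

**Flow.** We will start near 0.005 per hour, which is 20 mL per hour. At twice that rate, about half the ammonium would go unused and density would fall back to around the fed-batch plateau.

**Output.** We will recalibrate cells against nitrite at every dilution rate used. At the starting rate, daily output will be reported as the measured steady-state cells per mL multiplied by 480 mL.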